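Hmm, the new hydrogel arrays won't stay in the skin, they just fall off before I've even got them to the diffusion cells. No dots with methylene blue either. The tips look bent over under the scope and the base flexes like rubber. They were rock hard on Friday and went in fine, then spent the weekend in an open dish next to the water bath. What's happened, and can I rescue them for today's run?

They've almost certainly absorbed moisture from the water bath. Water plasticises the polymer, so the tips buckle instead of piercing, which explains both the missing dots and the falling off. Drying should restore the hardness, but it won't reliably straighten bent tips.

1. Sort them under the scope and keep only unused arrays with straight, sharp needles.
2. Dry those needles up at about 37 to 40 °C for two to four hours, ideally under vacuum or over fresh desiccant. Avoid higher heat, which can warp them or change the crosslinking. Weigh a couple every half hour until the mass levels off.
3. Cool them in a desiccator, then check that the base is rigid again.
4. Press one into spare, blotted skin for 30 seconds and stain with methylene blue. Go ahead if you get nearly the full grid of dots, as a good array would give.

If they're still flexible, dry them overnight and run tomorrow, or use any that stayed sealed. Keep the skin cold and hold off setting up the cells until one passes. If the arrays contain drug, treat rescued ones as pilot material, since the damp may have caused crystallisation or degradation.

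From now on, store them in a sealed pouch or box with silica gel, and take them out just before insertion.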